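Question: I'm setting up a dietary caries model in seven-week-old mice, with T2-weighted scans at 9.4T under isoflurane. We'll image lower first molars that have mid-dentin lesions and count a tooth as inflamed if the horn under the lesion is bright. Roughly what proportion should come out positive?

Best answer: You would be looking for a sign only where you expect disease. Any normal feature of that location will then seem to confirm the diagnosis, because nothing in the sample can contradict it.

If healthy mouse horns are bright, nearly all your teeth will be positive, whatever their true condition. I suspect this because in young rats at 7T, sound horns are routinely bright without inflammatory cells, and moderate caries looks much the same. Advancing inflammation widens the bright area without detectably raising its peak, and severe inflammation at an exposure appears dark.

Mice may differ, so scan sound seven-week-old molars with identical settings, score them blind, and section them. If their horns are bright but free of infiltrate, abandon your rule. Record how far signal extends beyond the normal horn across neighboring slices, note dark foci separately, and let histology decide which mid-dentin lesions have early pulpitis.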